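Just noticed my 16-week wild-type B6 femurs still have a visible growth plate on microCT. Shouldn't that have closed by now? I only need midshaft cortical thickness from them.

No, that's normal. Unlike humans, mice keep a visible distal femoral growth plate well into adulthood, often into old age. Lengthening has slowed greatly by 16 weeks, and the plate gradually thins and develops bony bridges. It won't affect your midshaft measurement, so go ahead.

Measure each femur's length and center a region of about 0.5 to 1 mm at 50% of it, staying clear of the third trochanter. Voxels of about 10 µm or smaller are fine. Align the shaft with the analysis axis and use the same threshold throughout. Expect roughly 0.17 to 0.22 mm, depending on sex and segmentation, and export total and cortical area too, since they show whether any difference comes from the outer or inner surface.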